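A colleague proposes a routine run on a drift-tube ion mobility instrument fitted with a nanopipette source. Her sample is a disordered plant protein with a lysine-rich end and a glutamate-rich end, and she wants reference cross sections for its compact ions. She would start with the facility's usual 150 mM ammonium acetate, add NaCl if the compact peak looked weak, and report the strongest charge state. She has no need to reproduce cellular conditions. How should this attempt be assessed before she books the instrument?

She should start near 20 mM ammonium acetate, omit NaCl and keep one saltier sample as a check. Her proposed rescue could remove the very peak she wants.

When acetylated α-synuclein, another disordered chain with oppositely charged ends, is sprayed from roughly 40 nm quartz nanopipettes, NaCl can almost abolish the compact ions. Extra ammonium acetate alone can also increase collision cross section (CCS). The direction with NaCl reflects expansion in solution and is not set by sodium adducts, so changing the mobility analyser offers no protection. Weakened attraction between the ends is the likely cause. For her protein and emitter this is a risk to test, as follows.

1. She should exchange one portion into 20 mM ammonium acetate and another into her usual 150 mM, with equal pH and protein concentration.

2. She should use matched nanopipettes and the gentlest settings that transmit ions well, unchanged between samples. Voltages from another instrument may not carry over.

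3. She should convert drift times to CCS and add the distributions from all charge states in proportion to their intensities. The strongest charge state alone can conceal a redistribution of the population.

4. She should compare the compact fraction and the absolute intensity of the compact ions, with adduct peaks counted. Dilution can lower mean CCS by something like a tenth, but her protein may differ, and extended ions may persist.

5. If her report depends on which way salt acts, she should measure 20 mM, 100 mM, and 100 mM plus 25 mM NaCl in triplicate. A claim about the dissolved chain also needs diffusion NMR or small-angle X-ray scattering.

6. She should state the buffer beside each reference value and test any substitute separately, since equal ionic strength does not make formulations equivalent.

She should adopt the dilute buffer unless the saltier one yields more compact ions. If they are indistinguishable, she should choose for stability and signal.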